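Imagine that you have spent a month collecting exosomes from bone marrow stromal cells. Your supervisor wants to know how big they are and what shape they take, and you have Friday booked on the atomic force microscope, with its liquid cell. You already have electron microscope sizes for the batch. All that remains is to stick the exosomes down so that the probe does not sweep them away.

Many of you would choose EDC/NHS on gold, fearing that polylysine spreads membranes. Yet on a mixed carboxyl/methyl monolayer, expect fewer, lower particles, with perhaps half the true diameter. Can you calculate your way back? Taking the cube root of diameter squared times height undoes flattening, but it cannot recover exosomes that burst or never stuck. So start with mica, give it poly-L-lysine and then glutaraldehyde, and add your sample in amine-free buffer. The evidence here is slim, so check your calculated sizes against the electron microscope, and switch surfaces if they fall well short.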